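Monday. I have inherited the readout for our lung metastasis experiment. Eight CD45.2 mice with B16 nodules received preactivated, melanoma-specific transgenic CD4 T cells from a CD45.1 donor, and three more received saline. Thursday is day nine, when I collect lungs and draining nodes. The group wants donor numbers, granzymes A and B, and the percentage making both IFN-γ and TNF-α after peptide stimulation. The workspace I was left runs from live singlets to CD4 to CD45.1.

That gate order assumes every donor still displays CD4. By day nine, a large share in the lung may lack it, and those cells tend to have more granzyme, kill better and co-produce cytokines less often. I would report too few donors, too little cytotoxicity and too much polyfunctionality, however well my replicates agreed. Stretching the gate to dim events would still miss the negatives.

First I will find the purity and CD4 staining records for the injected cells. On Thursday I will use no CD4 enrichment. I will go straight from live singlets to CD45.1, placing the boundary with the saline mice. That whole population supplies my headline results.

Only then will I split by CD4. I need the negative fraction, f, separately for lung and node, from unstimulated wells because restimulation itself can lower CD4. I will report counts, granzymes and peptide-induced cytokines for all donors and both subsets. Total donors should equal the CD4-positive count divided by (1 − f). Each overall frequency is (1 − f) × the positive subset's frequency + f × the negative subset's frequency.

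Are the negative events really my T cells? They should express TCRβ, respond to cognate peptide, and lack CD8, B-cell, NK, myeloid and erythroid markers. Staining CD4 after permeabilisation will test for internalisation.

To measure killing, I will sort both subsets and give each an equal mixture of differently labelled MHC-II-positive targets bearing cognate or irrelevant peptide. I will start at ten effectors per target for 16 hours. Percent killing is 100 × (1 − R/R₀), where R is the surviving cognate-to-irrelevant ratio with effectors and R₀ is that ratio without them.

The evidence behind this concern is narrow, and if my f is negligible, little changes. I cannot claim conversion without stringently sorted input, since rare negative cells might have expanded. Nor will this show that tumour control requires them.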